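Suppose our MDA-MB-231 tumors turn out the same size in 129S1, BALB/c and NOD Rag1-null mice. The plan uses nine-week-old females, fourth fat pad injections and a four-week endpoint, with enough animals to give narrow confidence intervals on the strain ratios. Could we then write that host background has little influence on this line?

Reviewers usually blame a null on low power, which narrow intervals would answer.

Precision can't extend a result to conditions you haven't sampled, though. What a host contributes to a growing graft depends partly on the tissue involved, so real differences can be silent in a given location. All your tumors would share the mammary environment, where these strains can look alike despite differing subcutaneously. Your sentence could dismiss an effect that flank users would encounter. A flank-only null would be no safer, since a host stromal gene can affect this line detectably in the fat pad alone.

You could claim only that these hosts are interchangeable for tumor size at that site, dose and time. To say more, randomize each strain between fat pad and flank, matching sex, age and inoculum. Include C57BL/6, whose flank tumors should be smaller than NOD's if the assay can reveal a host effect. Compare sites at about three weeks, test the strain-by-site interaction, and state a separate conclusion for each site.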